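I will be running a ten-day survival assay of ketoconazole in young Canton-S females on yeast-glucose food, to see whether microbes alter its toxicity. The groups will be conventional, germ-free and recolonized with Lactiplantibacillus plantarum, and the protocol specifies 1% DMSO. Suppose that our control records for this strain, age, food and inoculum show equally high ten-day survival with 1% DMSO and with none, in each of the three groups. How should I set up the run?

The thing to consider is whether the vehicle suits all the flies. Trouble arises when a level chosen for conventional animals is carried over to germ-free ones unexamined. Young germ-free Oregon-R adults on sucrose solution die from 2.5% DMSO alone, while conventional ones tolerate it, and that gap can pass for microbial detoxification of a drug. With nothing else to go on, I would design around 0.25% and run a solvent pilot.

But these records already answer what that pilot would ask. Survival at 1% matches solvent-free survival in every microbial condition, including the recolonized one. The strain, diet and duration are the ones I'll use, and the flies do well without solvent. Whatever lies behind the Oregon-R sensitivity, I have no reason to change our concentration or repeat the comparison in advance.

That leaves the normal setup:

1. I'll rear age-matched females for the three groups, use our standard inoculum for recolonization, and confirm microbial status as usual.

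2. I'll make a separate 100× stock for each ketoconazole dose and add 1 mL per 100 mL of food, so that all doses contain 1% DMSO.

3. Each group will have its own vehicle vials at 1% and its own solvent-free vials, made from the same batch of food.

4. I'll assign flies randomly to replicate vials, keep the transfer schedule identical, and count deaths daily through day ten.

5. Within each group, I'll compare survival at each dose with survival on vehicle, allowing for flies sharing a vial. I'll then test whether the drug's effect differs among the groups.

I'm keeping 1% DMSO for all three and going straight to the main experiment.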